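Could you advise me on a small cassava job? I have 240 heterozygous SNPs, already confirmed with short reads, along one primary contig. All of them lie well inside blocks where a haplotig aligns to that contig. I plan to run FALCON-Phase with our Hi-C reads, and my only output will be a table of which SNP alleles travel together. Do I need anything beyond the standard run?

The standard run will do. Default placement can throw away contig ends that fail to align, which matters when you need complete haplotypes or variants in those ends. Your SNPs all sit inside aligned blocks, and those blocks are kept, so rescuing the ends would add no sites to your table.

Run placement, mincing and phasing as supplied. Read each SNP's alleles from the paired blocks, join them according to the phase assignments, and flag blocks with weak Hi-C support as you usually would. Leave the placement script unedited and build your table.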